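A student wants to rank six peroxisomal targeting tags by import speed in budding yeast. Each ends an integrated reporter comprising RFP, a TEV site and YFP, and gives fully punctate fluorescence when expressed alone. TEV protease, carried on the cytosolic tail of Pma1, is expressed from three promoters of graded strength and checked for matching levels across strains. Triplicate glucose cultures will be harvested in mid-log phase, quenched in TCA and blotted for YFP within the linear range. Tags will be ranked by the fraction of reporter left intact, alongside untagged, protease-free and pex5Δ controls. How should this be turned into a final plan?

The assay sets up a race between import and cleavage. A reporter that reaches the peroxisomal matrix is sheltered from the protease, whereas one that lingers in the cytosol is more likely to be cut. In steadily growing cells, the intact fraction should therefore rise with import speed, even among tags that all look fully punctate.

The most serious potential failure would be protease entering peroxisomes and cutting reporter that had already arrived. Anchoring it to Pma1 makes this unlikely, since a large integral membrane protein cannot readily accompany cargo into the matrix. Confinement to the cell surface may make cleavage slow, but the reporter diffuses across a yeast cell quickly, and the three promoters offer a reasonable chance of finding a useful rate. The untagged and pex5Δ controls will show how completely an unprotected reporter is cut, while the protease-free strains will reveal unrelated breakdown.

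The cleaved YFP fragment keeps its tag and can still be imported, which would confuse microscopy but does not alter its size on a blot. Unequal degradation of the two species could bias the ratio, although YFP is stable enough that dilution by growth should dominate. Cleavage after harvest is prevented by TCA, and differences in protease abundance are already being checked. Tag effects on cleavage itself should be small because folded YFP separates the tag from the site. Glucose limits peroxisome proliferation, but the punctate fluorescence indicates adequate import capacity.

The student should proceed as designed. Tags should be ranked by intact signal divided by total YFP signal, at the promoter strength where unprotected controls are mostly cleaved and the tagged reporters are best separated. The other strengths will show whether the order holds, and tags that cannot be distinguished across replicates should be reported as tied. The result will be a relative ranking of import speed during growth on glucose.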